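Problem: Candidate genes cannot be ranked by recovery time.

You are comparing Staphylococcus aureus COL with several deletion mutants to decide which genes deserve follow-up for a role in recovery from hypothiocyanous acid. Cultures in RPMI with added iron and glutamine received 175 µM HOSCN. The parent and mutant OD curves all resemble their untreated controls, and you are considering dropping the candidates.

Likely cause: The parent never stalled, so the assay had no recovery to measure. Supplemented RPMI lets COL grow almost normally at doses up to 250 µM. Although rich broth might be expected to neutralize HOSCN, the strain is more sensitive in LB, losing about an hour at 135 µM and about two at 250 µM. The reason is unresolved.

Check: Grow the parent in each medium to an OD540 of 0.5. Give both 250 µM from the same freshly quantified preparation, and give controls an equal volume of buffer. If only the LB culture pauses, the medium is implicated. If both keep growing, examine your HOSCN stock.

Fix: Keep the candidates and repeat the comparison in LB across 95–250 µM, using three independent cultures per strain. Monitor for at least four hours and calculate each strain's delay against its own untreated control. Use viable counts to separate slow recovery from killing before ranking genes.

Limit: The medium effect has been characterized only in the parent strain, so measure each mutant's dose response directly.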